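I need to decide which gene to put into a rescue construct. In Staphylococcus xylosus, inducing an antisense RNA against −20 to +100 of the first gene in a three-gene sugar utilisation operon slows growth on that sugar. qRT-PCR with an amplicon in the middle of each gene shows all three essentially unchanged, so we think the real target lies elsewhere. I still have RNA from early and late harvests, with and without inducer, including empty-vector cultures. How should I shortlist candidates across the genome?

Keep the intended gene at the top of your shortlist, because these data have not excluded it. A message can be lost at the antisense binding site while the rest, including later genes, stays near its normal level. All three of your amplicons lie downstream, so their agreement cannot show that silencing failed. Support for this behaviour is narrow and results differ between labs, so test it in your stored RNA.

1. Design a pair that straddles the target boundary, with the forward primer around +10 to +30 and the reverse around +160 to +200. This is the decisive measurement, since it needs RNA unbroken across most of the paired site. Keep the reverse primer wholly beyond +100, so that the antisense and plasmid cannot amplify.
2. Make random-primed cDNA from DNase-treated RNA from both harvests, as knockdown can fade.
3. Run the new pair, your three existing pairs and a stable reference. Measure the antisense too, using one primer in transcribed vector sequence and one in the insert.
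4. For each operon amplicon separately, calculate ΔCt as target minus reference, and ΔΔCt as induced minus uninduced ΔCt. The fraction remaining is 2^(−ΔΔCt).
5. Verify that the new pair gives no meaningful product from plasmid free of chromosomal DNA, and no inducer response in empty-vector cells. Mix induced and uninduced RNA equally before reverse transcription. A signal below their linear average suggests that antisense interferes with the assay and exaggerates the drop.

If only the straddling signal falls, rescue with the first gene, using a different leader and synonymous changes across the targeted codons so that it escapes the antisense. If later genes also fall on retesting, they may contribute and need testing too. If nothing falls although the antisense is induced, measure the first gene's protein or activity, because translation could be blocked. Search the genome once those explanations have failed.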